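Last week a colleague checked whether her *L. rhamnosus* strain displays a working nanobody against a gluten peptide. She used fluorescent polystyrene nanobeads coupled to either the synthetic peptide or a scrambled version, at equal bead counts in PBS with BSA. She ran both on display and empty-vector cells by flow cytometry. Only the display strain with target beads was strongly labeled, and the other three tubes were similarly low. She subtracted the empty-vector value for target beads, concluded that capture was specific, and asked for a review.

Her analysis is sound. The concern in similar assays comes from enveloped particles grown in mammalian cells. Their membranes contain producer-cell glycoproteins that probably bind lactobacillus lectins, and an Env-deleted control can adhere more than the test particle does. Background then looks too large, and including 50 mM methyl-α-D-mannopyranoside during binding helps to bring it down.

Here the particles are polystyrene bearing synthetic peptides. They never passed through a cell and have no glycoprotein coat, so that source of binding is missing. Beads can stick through charge or hydrophobic contacts, but her controls cover those possibilities and show no sign that the scrambled beads are unusually adhesive. There is no reason to add sugar or change the blocker.

She should go ahead with display minus empty-vector labeling for target beads as her estimate of capture, and present the scrambled-bead readings beside it as evidence of sequence specificity. Routine biological replicates will provide the uncertainty, and a separate stain for surface nanobody will put the positive fraction in context.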